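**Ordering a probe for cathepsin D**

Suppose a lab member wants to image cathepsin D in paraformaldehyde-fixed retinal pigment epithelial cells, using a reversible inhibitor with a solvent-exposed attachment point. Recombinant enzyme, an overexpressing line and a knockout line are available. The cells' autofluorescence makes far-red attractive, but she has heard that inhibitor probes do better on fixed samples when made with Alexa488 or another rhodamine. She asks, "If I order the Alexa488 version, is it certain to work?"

No. It is a reasonable first candidate, but that advice comes from the BACE1 inhibitor C3, and the ranking has not been established for other inhibitors. A dye can strengthen or weaken binding even from an exposed position, and conjugates of one inhibitor can differ a hundredfold. A rhodamine with its linker can also cost a great deal of potency. Choose by the following procedure.

1. **Make small batches first.** Include Alexa488 and the preferred far-red dye, since low background is only valuable if the probe binds.
2. **Measure each conjugate beside the parent inhibitor.** Use the same recombinant enzyme assay for all of them. Apparent affinity depends heavily on method, so a published value for the parent is a poor reference. Divide each conjugate's IC50 by the parent's; a ratio well above one means lost potency.
3. **Stain live and fixed overexpressing cells identically.** Match concentration, time, temperature and washes, and use the fixation intended for the project. A probe can work on living cells and still fail on fixed ones.
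4. **Pair every sample with a competition control.** Preincubate with excess unlabeled inhibitor, so that specific binding shows up as signal that disappears.
5. **Act on the pattern.** If both preparations show blockable signal, keep the candidate. If only live cells do, try another dye first. If neither does, consult the potency measurement, and try another dye or linker if potency is reduced. If signal persists despite competition, use less probe and image unstained cells to separate stray dye from autofluorescence.
6. **Move to endogenous enzyme.** Stain the fixed retinal cells beside the knockout, because success with overexpression does not show that normal amounts are detectable.

Order the full batch of whichever conjugate gives the clearest blockable staining in the fixed retinal cells while leaving the knockout at background.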